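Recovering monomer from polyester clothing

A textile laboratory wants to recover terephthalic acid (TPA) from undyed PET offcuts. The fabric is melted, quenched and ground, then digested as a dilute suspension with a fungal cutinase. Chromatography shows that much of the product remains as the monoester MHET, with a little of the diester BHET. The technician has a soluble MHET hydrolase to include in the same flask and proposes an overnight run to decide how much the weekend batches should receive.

An overnight run can point to the wrong dose, because the ranking changes with time. The second enzyme, or helper, can slow PET breakdown from the outset, even in small amounts. Its benefit arrives only when MHET would otherwise have built up enough to inhibit the cutinase. Conversion can thus drop with dose at 24 hours while purity rises, with an intermediate optimum emerging only around 48 hours.

Hold the cutinase constant at the intended solids loading, and prepare helper-to-cutinase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. Sample every flask at 12, 24, 36 and 48 hours, and go longer if the curves are still approaching each other or the harvest is later.

For each sample, let n be the total moles of TPA, MHET and BHET released in the flask.

- Conversion equals 192.2 g/mol × n, divided by the initial PET mass in grams.
- Purity equals moles of TPA divided by n.
- TPA yield equals conversion times purity.

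The decisive step is to divide each conversion by that of the helper-free flask at the same hour. A quotient below one means net interference, however clean the product. Select the dose at the planned harvest time and confirm it in a separate ratio series.

Two controls help explain the curves. A catalytically inactive helper reveals interference without MHET removal. Adding realistic amounts of MHET to helper-free flasks reveals how much inhibition there is to relieve, provided the addition is subtracted from the products.

Where early speed matters, screen fusions of the two enzymes against equimolar cutinase, varying linker and domain order and favoring a predicted open substrate cleft. Many fusions give no gain, and unstable ones can fade, so follow whole time courses.

Experience differs among laboratories. Check these timings and ratios afresh for each enzyme pair and at high solids, where more MHET accumulates.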